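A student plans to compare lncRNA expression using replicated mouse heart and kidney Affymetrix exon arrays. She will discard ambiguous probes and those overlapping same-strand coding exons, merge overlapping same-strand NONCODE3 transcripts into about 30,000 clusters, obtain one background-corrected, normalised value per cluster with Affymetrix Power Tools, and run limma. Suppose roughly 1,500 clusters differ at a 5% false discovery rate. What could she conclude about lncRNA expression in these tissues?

Each cluster's value summarises the probes across a set of overlapping same-strand transcripts, so it measures expression at roughly the level of a gene. Discarding ambiguous probes and those overlapping coding exons removes the main routes by which mRNA could be mistaken for lncRNA, and limma with replicates is a suitable test.

Could merging distort the comparison by blending RNAs that are regulated differently? To change the overall picture, many clusters would need to contain several well-expressed transcripts moving in different directions. However, overlapping same-strand entries are mostly isoforms or redundant annotations of one locus, and clusters with a single transcript are unaffected. Where isoforms do diverge, pooling usually dilutes the difference, costing an occasional hit. It would not create a tissue difference where none of the transcripts changed, since the same probes are summarised in both tissues. Merging is therefore a sound choice for this question.

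The 1,500 significant clusters are about 5% of those tested. At a 5% false discovery rate, roughly 75 or fewer are expected to be false positives, leaving around 1,400 real differences. The sign and size of each fold change show which tissue has more and by roughly how much.

She can conclude that mouse heart and kidney have distinct lncRNA expression profiles, with about 1,500 annotated lncRNA loci detectably differing between them, and she can rank these as heart-enriched or kidney-enriched candidates for further study.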